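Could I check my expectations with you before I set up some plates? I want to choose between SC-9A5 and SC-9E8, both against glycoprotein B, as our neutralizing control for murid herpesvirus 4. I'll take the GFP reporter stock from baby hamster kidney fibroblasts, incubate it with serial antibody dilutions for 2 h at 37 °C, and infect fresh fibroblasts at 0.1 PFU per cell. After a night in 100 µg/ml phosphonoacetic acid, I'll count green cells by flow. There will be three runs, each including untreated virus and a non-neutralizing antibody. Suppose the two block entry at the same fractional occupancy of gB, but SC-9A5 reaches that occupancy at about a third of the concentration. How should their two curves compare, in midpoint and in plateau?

Your readout descends from plaque reduction assays using cell-free virus on permissive monolayers. It relies on each scored event representing about one successful entry, and on secondary spread not inflating the count. Your system fits well. At 0.1 PFU per cell, most infected cells receive a single infectious unit, and phosphonoacetic acid blocks viral DNA replication and hence spread, while allowing expression from the usual reporter cassettes. Multiple hits would distort the curves appreciably only if a large share of cells turned green, whereas you should see roughly a tenth, depending on how GFP titre compares with plaque titre.

The method also assumes that the stock displays the relevant epitopes. Producer cells determine gB glycosylation, so virus from hamster fibroblasts could differ in antibody accessibility from virus grown elsewhere. To change your comparison, though, glycans would have to shield a substantial fraction of virions from one antibody but not the other. Nothing here suggests that, and any effect on ease of binding is already included in your supposed occupancy difference. Both antibodies see the same stock, so this would mainly matter if you later changed producer cells.

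You should expect curves of similar shape on a log concentration axis, with SC-9A5 shifted left by about threefold, or roughly half a log. Its midpoint should be about a third of that of SC-9E8. At saturation, both should fall to about the same residual percentage of green cells, because equal occupancy gives equal blockade, although your assumption doesn't say how low that shared plateau will be. Extend the series far enough for SC-9E8 to level off too. SC-9A5 is the more economical control, giving the same neutralization with about a third as much antibody.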